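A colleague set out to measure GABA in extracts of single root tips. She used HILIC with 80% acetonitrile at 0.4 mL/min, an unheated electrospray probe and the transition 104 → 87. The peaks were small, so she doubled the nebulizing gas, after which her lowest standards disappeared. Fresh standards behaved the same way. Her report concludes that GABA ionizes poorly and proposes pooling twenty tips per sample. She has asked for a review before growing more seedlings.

The conclusion is premature, because one transition cannot distinguish poor ionization from ionization into another species. With this probe and eluent, much of the GABA may be arriving as [M+ACN+H]⁺ at m/z 145. Fast LC flow and extra nebulizing gas can both favor that acetonitrile adduct, erasing 104 even while total signal grows.

Before pooling, she should acquire full scans through the column and record both ions' absolute intensities at several gas and LC flows. She should then increase the drying gas and desolvation line temperature. If 145 still dominates, it becomes her first-choice precursor. She should select fragments of GABA itself, since 145 → 104 is only solvent loss, and calibrate at fixed settings on area ratios to labeled GABA's adduct.

The evidence for this behavior comes from another amine on one instrument model, so root extract must decide. She should compare slopes, matrix factors and concentrations from both precursors, keep the better performer, and require accuracy within ±20% and a CV no higher than 20% at single-tip levels.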